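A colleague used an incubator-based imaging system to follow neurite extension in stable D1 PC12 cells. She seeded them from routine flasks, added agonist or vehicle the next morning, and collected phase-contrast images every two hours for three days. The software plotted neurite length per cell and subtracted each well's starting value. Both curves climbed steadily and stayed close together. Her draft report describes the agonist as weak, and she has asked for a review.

The conclusion is premature. Subtracting the first frame cannot remove continuing stimulation by the cells' own dopamine, the likely reason this selected line sprouts in vehicle. She should repeat the recording with cells grown and seeded in 10 µM haloperidol to block D1. After a thorough washout the next day, both groups need 10 µM reserpine throughout imaging to deplete dopamine. The agonist curve minus the vehicle curve then gives the response. Because these conditions rest on one line, she should confirm that 10 µM SKF81297 produces outgrowth under reserpine.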